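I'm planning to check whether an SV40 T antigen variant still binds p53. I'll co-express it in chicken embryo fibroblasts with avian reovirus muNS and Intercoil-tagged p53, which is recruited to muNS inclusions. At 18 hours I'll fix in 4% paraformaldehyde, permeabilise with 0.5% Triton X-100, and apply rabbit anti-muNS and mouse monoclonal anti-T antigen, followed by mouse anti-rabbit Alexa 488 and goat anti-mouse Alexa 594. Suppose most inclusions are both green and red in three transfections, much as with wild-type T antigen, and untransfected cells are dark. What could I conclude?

You could not conclude that the variant binds p53, because this antibody combination will make inclusions green and red whether or not T antigen is in them.

Your green secondary is a mouse IgG, so the goat anti-mouse Alexa 594 will bind it as well as the anti-T antigen monoclonal. Every inclusion labelled with rabbit anti-muNS will collect the mouse secondary and then the red antibody. Since muNS is highly concentrated there, the false signal is likely to be strong. The wild-type comparison has the same artefact, and three transfections would simply reproduce it. Untransfected cells are dark because they have no muNS to start the chain.

Replace the green secondary with goat anti-rabbit Alexa 488, using cross-adsorbed versions of both secondaries. Check that inclusions lose their red signal when you omit anti-T antigen, and that T antigen stays out of them when tagged p53 is absent. If the variant then accumulates in inclusions only with tagged p53, you can conclude that it still associates with p53 in cells.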